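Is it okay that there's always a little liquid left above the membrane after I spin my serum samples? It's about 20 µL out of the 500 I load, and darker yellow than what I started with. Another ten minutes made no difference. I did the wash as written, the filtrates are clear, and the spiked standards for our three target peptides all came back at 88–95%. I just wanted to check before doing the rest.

Yes, that's normal, and you can go ahead with the rest. Most spin filters are designed to hold back a small volume so the membrane doesn't run dry, and about 20 µL is typical for a 500 µL unit. The concentrated serum protein also slows the flow, so extra spinning achieves very little.

The darker yellow comes from albumin and the bilirubin bound to it, now concentrated into a much smaller volume. Clear filtrates and recoveries of 88 to 95% for all three targets indicate that the method is working well.

For the remaining samples:

1. Keep the same load, speed, temperature and original spin time. You can drop the extra ten minutes.
2. Keep doing the wash, since it recovers most of the free peptide left in that last 20 µL.
3. Include a blank and a spiked control in each batch, adding the spike before filtration.
4. Look over the tubes as you unload them. If one retains much more liquid than the others, as fatty serum can, spin it longer. A distinctly yellow filtrate suggests a leak, so put it through a fresh unit.

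There's no need to chase the last drop, and spinning above the rated speed only risks damaging the membrane.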